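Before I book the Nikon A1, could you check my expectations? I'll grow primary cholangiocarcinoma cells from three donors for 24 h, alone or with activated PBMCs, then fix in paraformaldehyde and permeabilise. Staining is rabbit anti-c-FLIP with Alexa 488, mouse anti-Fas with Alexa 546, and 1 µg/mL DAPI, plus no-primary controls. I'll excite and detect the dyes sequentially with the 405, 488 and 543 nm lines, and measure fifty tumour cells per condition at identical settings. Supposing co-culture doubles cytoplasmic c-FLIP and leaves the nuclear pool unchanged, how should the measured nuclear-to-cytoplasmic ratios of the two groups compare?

The co-cultured cells should have about half the nuclear-to-cytoplasmic ratio of the cells grown alone. The numerator stays put while the denominator doubles, so a starting ratio of 2, for example, would become roughly 1.

The thing I'd wonder about is DAPI leaking into the green channel, since it sits exactly where you're measuring nuclear c-FLIP and has a long emission tail. For that to matter, though, DAPI would have to be excited while you collect the Alexa 488 signal. You're acquiring sequentially, and the 488 nm line barely excites it. Your no-primary controls would also show any residual nuclear glow. Likewise, Alexa 546 emits too far to the red to contribute appreciably through a normal green filter, so a change in Fas shouldn't masquerade as a change in c-FLIP.

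Fluorescence should track the amount of protein reasonably well at identical settings, provided you set the gain on the brightest sample to avoid saturation and subtract background. Take a section through the middle of each nucleus, and draw the cytoplasmic region clear of attached PBMCs. Fifty cells per condition should readily reveal a twofold change, with the three donors serving as your paired replicates.

Go ahead and book it. You should see similarly bright nuclei, cytoplasm about twice as bright, and a roughly halved ratio. Report both intensities too, since they will show that the drop comes from cytoplasmic gain.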